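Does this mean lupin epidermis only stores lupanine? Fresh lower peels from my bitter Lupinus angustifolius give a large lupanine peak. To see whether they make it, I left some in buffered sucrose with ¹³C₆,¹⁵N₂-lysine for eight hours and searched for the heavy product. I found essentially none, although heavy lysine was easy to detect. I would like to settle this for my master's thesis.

No, that result cannot establish storage. Look at unlabeled lupanine, m/z 249.196, in the same files. Expect it to be nearly gone, because lupin peels lose their alkaloids within hours in medium. Tissue that cannot keep old lupanine may show no new lupanine either.

Let intact detached leaves take up 5 mM heavy lysine through the cut stalk instead, with plain lysine for controls. Take three or more at 0, 6, 10, 18 and 24 hours, and only then peel them and snap-freeze the parts.

Follow fully labeled lupanine at m/z 266.240, normalized to weight and an internal standard. Also calculate 100 × labeled / (labeled + unlabeled). If the peel gets ahead on both while holding no extra heavy lysine, that favors local synthesis. Back it up with early mass spectrometry imaging or biosynthetic gene qPCR on fresh peels, since fast import could look similar.

The epidermis appears to be a major producer in this species, but the evidence is narrow, so let this time course decide for your cultivar.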